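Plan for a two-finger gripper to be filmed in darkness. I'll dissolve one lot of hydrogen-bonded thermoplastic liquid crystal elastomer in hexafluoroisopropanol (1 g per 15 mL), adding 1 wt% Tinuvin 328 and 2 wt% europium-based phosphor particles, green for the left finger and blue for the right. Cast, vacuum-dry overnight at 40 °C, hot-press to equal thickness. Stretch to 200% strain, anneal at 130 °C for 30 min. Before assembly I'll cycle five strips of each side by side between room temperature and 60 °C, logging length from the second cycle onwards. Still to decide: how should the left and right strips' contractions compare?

I picture a polymer chain going through this process. In hexafluoroisopropanol its hydrogen bonds are broken, and they re-form as the solvent leaves. Hot-pressing erases much of the casting history, stretching aligns the mesogens, and annealing lets the network settle around that alignment. On warming to 60 °C the chain loses some order and the strip shortens, then lengthens on cooling. Chains in both fingers come from the same lot and share that whole history.

Could the phosphors disturb the order or the bonding differently? With particles roughly three times as dense as the polymer, 2 wt% is only about 0.6–0.7% by volume. Assuming ordinary micron-sized powders, almost every chain is far from a particle surface. Even a disturbed shell 10 nm thick around 10 µm grains would involve only thousandths of a percent of the material. Stiffening should be roughly 2%, and similar on both sides. A substantial mismatch would need much higher loading, gross clumping or extensive chemical attack, and I see little reason to expect these. Some surface reaction with the solvent would be more likely to dim a phosphor than to change the bulk polymer. The Tinuvin dissolves and might shift the transition slightly, but it does so equally in both.

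I also consider whether the chain is still relaxing when measured. The first heating may release leftover stretch, but logging starts with the second cycle. Annealing at 130 °C should already have removed most residual solvent and stress, and side-by-side cycling gives both sets the same temperatures.

I expect the left and right strips to contract by essentially the same amount, over the same temperature range and at similar speed, with any colour difference within the scatter among the five strips. I would build the fingers as a matched pair without compensating for the phosphor.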